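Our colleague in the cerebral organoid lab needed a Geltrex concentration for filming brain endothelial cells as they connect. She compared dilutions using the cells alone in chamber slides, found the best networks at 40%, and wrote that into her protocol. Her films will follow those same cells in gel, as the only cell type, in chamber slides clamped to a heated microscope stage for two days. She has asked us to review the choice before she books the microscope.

Her choice is sound. Testing cells alone points to overly dilute gel when the eventual culture is a shaken droplet around an organoid. There, the degrading gel delivers cells to the tissue, where networks form, and 80% is a better start because even 60% droplets are fragile. Her slides contain no organoid and hold the gel still, so her test matches its intended use. She should mix two parts Geltrex with three parts cold cell suspension, keep the tested lot and cell density, let it set at 37°C, and film as planned.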